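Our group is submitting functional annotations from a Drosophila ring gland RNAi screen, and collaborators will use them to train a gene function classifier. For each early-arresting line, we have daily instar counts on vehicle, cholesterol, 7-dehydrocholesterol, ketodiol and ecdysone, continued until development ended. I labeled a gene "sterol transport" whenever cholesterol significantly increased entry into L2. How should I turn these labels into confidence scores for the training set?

Rebuild the labels before weighting them. Broadly enzyme-deficient larvae commonly gain one instar from early sterols, so your classifier could learn false transport assignments.

Extract the furthest stages from your counts and calculate (precursor − vehicle)/(ecdysone − vehicle) using L3 proportions. Leave lines with poor ecdysone rescue unassigned. Reserve "candidate transport" for essentially normal development on cholesterol. Label a sharp rise by the interval where it occurs, and label a progressive rise "possibly pathway-wide." Because no cutoff is validated, base confidence on replicate agreement and supporting ring gland expression data.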